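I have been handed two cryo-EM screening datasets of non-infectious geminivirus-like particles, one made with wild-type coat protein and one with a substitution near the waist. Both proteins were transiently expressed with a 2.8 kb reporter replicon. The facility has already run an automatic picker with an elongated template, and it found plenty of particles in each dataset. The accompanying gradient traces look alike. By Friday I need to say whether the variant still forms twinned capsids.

Most people would start by comparing the numbers of elongated picks. But my DNA is genome length, so those picks may include doubles, two closed shells lying together. A variant with a useless geminate interface could supply lots of them, and they would band normally because density mostly follows composition. Changing the microscope doesn't remove that problem.

What I need is the shape of the contact. I will repick to include singles, hide the sample names and compare two-dimensional class averages with a known geminate structure. Side views with a straight junction spanning the full width count as G. Two separately rounded shells count as D, and singles as I. Unclear views get their own column, and I must remember that an end-on pair in ice can resemble a single.

I will calculate G/(G + D + I) and G/(G + D), after confirming that both samples were handled alike. This scoring hasn't been validated, so I will ask a colleague to repeat a subset. If only wild type shows fused junctions, I will report a disrupted interface, however many pairs the picker found.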